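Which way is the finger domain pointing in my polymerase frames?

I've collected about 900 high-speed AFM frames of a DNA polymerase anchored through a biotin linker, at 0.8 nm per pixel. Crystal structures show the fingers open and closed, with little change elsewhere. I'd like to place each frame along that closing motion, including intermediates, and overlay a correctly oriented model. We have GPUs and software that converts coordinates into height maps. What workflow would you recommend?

Make your software imitate a moving molecule. An anchored polymerase wobbles while successive lines are recorded, so the rows don't quite align. If you compare whole frames with motionless height maps, the uneven perimeter can count for more than the fingers. You can get false intermediates even when the tip is known and tilt is constrained.

Start by launching molecular dynamics from several points between open and closed. Group snapshots into states, targeting RMSD under 2 Å within groups and over 3 Å between them. Use thousands of snapshots to make clean maps at 0.8 nm per pixel, with random positions, plausible orientations, tip radii of 1–3 nm and half-angles of 5–30°.

Now comes the part that matters most. Remake each map row by row, displacing the molecule from its initial pose by a new Gaussian draw each time. Use standard deviations of 0.9 nm for translation (capped at 1.2 nm), 2.5° for tilt (capped at 5°) and 5° for in-plane rotation (capped at 10°). Add white noise of 0–0.3 nm. Compare with your data and widen the jitter until your worst frames are covered. If reality is far rougher than training, about half the assignments could be wrong.

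Next, min–max scale at least a million images and train a vision transformer with classification and denoising outputs. The loss is 100 × mean squared error against the clean map plus state cross-entropy. Expect a few GPU-days. Challenge it with distorted images from trajectories it never saw, and combine states it mixes up.

Finally, feed it your background-zeroed, centered, cropped and scaled frames. For each overlay, fit only the predicted state's central structure to the denoised output.

Experimental evidence remains sparse, so verify that shapes survive denoising, attention covers the fingers, tilts make sense and populations match independent data. High entropy, −Σp ln p over state probabilities, may reveal missing conformations, though distortion across the fingers can still produce confident mistakes.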